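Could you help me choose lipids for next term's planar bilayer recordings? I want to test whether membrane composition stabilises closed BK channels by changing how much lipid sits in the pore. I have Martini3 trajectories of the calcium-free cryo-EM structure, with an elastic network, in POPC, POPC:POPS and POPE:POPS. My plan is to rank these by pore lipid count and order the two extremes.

Pore lipid counts depend on pore water. Calcium-free BK usually dewets in atomistic simulations, yet it can stay wet in Martini3, possibly because the network prevents narrowing. Drying can raise occupancy sharply and erase your ranking, so test that before ordering.

1. Pair each wet system with an otherwise identical dry one. Delete cavity water and repel only water with V = ½k(R − r)² for r < R, where r is distance from the cavity centre. Start at R = 1.1 nm, tuning R and k until just the cavity stays empty.
2. Restrain the backbone at about 1 kJ/mol/nm² in both, since the sphere cannot follow the protein.
3. Collect tens of microseconds per condition across independent builds, counting water, headgroups, tails and distinct lipids.
4. Rank the membranes separately for each condition.

A ranking found only in wet pores may describe an intermediate, making it weak grounds for an experiment on the fully closed channel. Evidence for this behaviour is limited, so check your own water counts. Include pure POPE before blaming charge.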